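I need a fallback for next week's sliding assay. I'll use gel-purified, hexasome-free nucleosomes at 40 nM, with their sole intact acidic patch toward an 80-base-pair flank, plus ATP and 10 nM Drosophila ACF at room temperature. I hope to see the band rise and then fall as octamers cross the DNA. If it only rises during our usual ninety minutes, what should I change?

Most people would blame hexasomes in the starting material, but your purification has dealt with those.

I'd look at the habit of giving an unusual substrate the usual time, which makes a late response indistinguishable from an absent one. Vaccine screens in mice can miss a useful tumor self-antigen that way, by testing at the antiviral peak, weeks before its T cells become plentiful.

Centering is your early peak, and the fall is your latecomer. Missing it would suggest, wrongly, that these nucleosomes position normally. With ACF at a quarter of the nucleosome concentration, the centered intermediate gives way only overnight or over days, probably because equilibration is slow.

Change the schedule first, extending it to 4, 17, 48 and 90 hours, with a matching no-ATP control. Set up 100 nM ACF at the same time, including 15- and 30-second points; it should show both phases that day. If the two reactions disagree, suspect that the dilute one is unfinished.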